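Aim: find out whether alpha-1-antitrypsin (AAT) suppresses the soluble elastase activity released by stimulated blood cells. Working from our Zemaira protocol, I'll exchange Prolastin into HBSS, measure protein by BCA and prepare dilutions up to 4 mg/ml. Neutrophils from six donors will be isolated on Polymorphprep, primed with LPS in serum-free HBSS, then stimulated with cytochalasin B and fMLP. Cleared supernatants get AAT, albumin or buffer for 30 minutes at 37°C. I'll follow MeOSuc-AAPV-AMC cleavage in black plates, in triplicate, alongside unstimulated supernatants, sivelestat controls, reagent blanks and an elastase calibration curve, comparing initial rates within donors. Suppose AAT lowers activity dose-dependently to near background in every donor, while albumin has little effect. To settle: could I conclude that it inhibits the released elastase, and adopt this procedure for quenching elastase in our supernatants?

Because AAT is added after the cells have been removed, a fall in substrate cleavage cannot reflect altered priming, degranulation or neutrophil survival. Serum-free stimulation also avoids introducing plasma inhibitors. The remaining question is whether something other than inhibition by AAT could lower the rate.

Substituting Prolastin for Zemaira deserves attention because the products differ in excipients, purity and the proportion of active inhibitor. Exchange into HBSS removes small formulation components, including those that might disturb the BCA assay or the enzyme. BCA counts inactive AAT and accompanying proteins too, so equal masses of the two products need not be equally potent. However, the dilution series establishes the effective Prolastin dose directly. The top concentration is roughly 75 micromolar, probably a large excess over released elastase at ordinary cell densities, and minor contaminants are an implausible explanation for nearly complete inhibition.

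Concentrated protein could bind substrate, compete for cleavage or dampen fluorescence, but the small albumin effect argues against these explanations, and reagent blanks cover background signal. Neutrophil oxidants can inactivate AAT, yet the most reactive ones are short-lived, and oxidation would weaken inhibition instead of imitating it. Proteinase 3 can also cleave this substrate, and sivelestat does not distinguish the enzymes perfectly. Nevertheless, the substrate favours elastase, and suppression to near background means that the elastase contribution has been inhibited even if a smaller contribution disappears with it.

Reversal after quenching is also unlikely, since AAT traps elastase in a stable covalent complex, and thirty minutes is ample for that rapid reaction. Elastase bound to cell surfaces or DNA can be harder to inhibit, but the aim concerns soluble activity, and a substantial protected fraction in the supernatant would appear as residual cleavage of this small substrate.

None of these risks seems large enough to warrant a change. Given the stated result, it can be concluded with high confidence that AAT inhibits the released soluble elastase, and the quenching procedure can be adopted as planned.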